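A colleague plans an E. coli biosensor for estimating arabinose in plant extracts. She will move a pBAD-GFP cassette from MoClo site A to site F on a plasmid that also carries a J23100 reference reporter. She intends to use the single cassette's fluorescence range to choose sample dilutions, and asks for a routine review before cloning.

That range may not survive the move. Upstream scars can shift expression over tenfold, and F is pBAD's weakest among A, E, F and G. Insert 36 random bases between scar and promoter for both reporters. Screen about two 96-well plates each by flow cytometry against the working reporters' levels, testing pBAD with AraC, both with and without arabinose. Retest and sequence matches, then assemble with those spacers attached. Performance in this sensor needs its own check, so choose dilutions only after calibrating the finished plasmid.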